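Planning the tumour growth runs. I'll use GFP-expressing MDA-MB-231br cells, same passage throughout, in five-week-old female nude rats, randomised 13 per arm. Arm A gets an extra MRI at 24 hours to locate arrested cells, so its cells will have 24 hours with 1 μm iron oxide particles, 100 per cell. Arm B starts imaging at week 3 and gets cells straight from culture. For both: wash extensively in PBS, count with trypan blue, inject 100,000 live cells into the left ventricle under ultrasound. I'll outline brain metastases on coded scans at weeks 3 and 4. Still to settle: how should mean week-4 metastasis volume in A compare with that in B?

Let's imagine the arms come out different even though viability counts and injections looked fine, and trace it back. Trypan blue only tells us that membranes are intact, so it would miss iron-loaded cells that arrest or grow less well. How heavy is the load? A hundred 1 μm spheres occupy about 50 cubic micrometres, roughly 2 to 3% of a cell. The iron is polymer-encased in the usual particles, and each division halves the load, so after seven divisions we have about one particle per cell. To shift week-4 volume appreciably, we would need a sizeable loss of seeding or a lasting growth delay, and these cells generally tolerate such labelling well.

Next we ask whether iron could distort the outlines, since coding the scans would not remove signal voids. A metastasis large enough to outline contains thousands of cells sharing the particles of one or a few founders. Nondividing cells can persist as dark spots and might hint at the arm, but they should barely alter the measured volume of growing lesions.

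That leaves the extra anaesthetic and scan in A. One session, a day after the cells have lodged, is a small disturbance beside the variation in how many cells reach each brain.

So we should expect about the same mean week-4 metastasis volume in A and B, with considerable scatter between rats and no substantial systematic effect of the label or early MRI. We can run the plan as written.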